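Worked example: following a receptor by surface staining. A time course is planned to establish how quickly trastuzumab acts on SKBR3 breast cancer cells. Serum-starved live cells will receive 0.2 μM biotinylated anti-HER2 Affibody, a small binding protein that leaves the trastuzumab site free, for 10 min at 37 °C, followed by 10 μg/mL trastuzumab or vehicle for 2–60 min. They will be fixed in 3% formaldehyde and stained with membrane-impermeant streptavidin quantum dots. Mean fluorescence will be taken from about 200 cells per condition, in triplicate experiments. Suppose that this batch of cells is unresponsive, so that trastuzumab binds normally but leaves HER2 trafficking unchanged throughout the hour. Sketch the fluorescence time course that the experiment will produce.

A surface HER2 molecule binds the Affibody during the first ten minutes, then spends up to an hour on a warm, living cell. After fixation, it contributes fluorescence only if it still carries the label and is accessible to the quantum dots. The measurement therefore follows the surviving surface label.

The first concern is that the Affibody itself could drive the receptor inside. This would require substantial induced uptake within an hour, which is unlikely for a small, non-activating binder that does not extensively crosslink HER2. The clustering agent, multivalent streptavidin on quantum dots, arrives only after fixation. Any small effect of the Affibody would also occur in vehicle-treated cells.

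The receptor nevertheless continues its normal trafficking during the wait, and some label may dissociate. If free Affibody has been removed, newly delivered receptors will be unlabelled, so fluorescence can fall while total surface HER2 stays constant. A steep fall would require rapid net uptake or weak binding. In SKBR3 cells, however, HER2 resides mainly at the surface, much of what enters is recycled, and anti-HER2 Affibodies bind tightly. A loss of roughly 10–20 percent over the hour is plausible, but a collapse is not expected.

Finally, bound trastuzumab could hinder access by a bulky quantum dot. This would appear as an early offset that levels off as the antibody binds. With separate epitopes and the Affibody already in place, a large effect is unlikely.

The sketch should show two essentially superimposed curves, starting at 100 percent and remaining nearly flat from 2 to 60 minutes, perhaps with a gentle shared decline. Trastuzumab fluorescence divided by the time-matched vehicle value stays near one, correctly reporting that the drug has not changed HER2 trafficking.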